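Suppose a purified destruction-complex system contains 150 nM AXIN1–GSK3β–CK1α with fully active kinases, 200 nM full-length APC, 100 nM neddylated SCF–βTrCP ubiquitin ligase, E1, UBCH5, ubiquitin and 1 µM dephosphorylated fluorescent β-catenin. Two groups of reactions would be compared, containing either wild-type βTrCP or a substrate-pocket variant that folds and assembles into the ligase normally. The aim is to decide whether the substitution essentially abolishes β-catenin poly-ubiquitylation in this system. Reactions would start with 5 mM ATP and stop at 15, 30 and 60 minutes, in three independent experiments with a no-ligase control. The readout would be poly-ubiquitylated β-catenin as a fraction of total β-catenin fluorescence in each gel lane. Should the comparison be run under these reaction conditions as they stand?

If the substitution abolishes poly-ubiquitylation, I should see high-molecular-weight β-catenin accumulate with wild-type βTrCP while the variant lanes resemble the no-ligase control through 60 minutes. Could a substantially active variant give me that same picture?

A misfolded or unassembled ligase would mislead me about the pocket, but the variant folds and assembles normally. The β-catenin starts dephosphorylated, so its degron has to be made during the reaction. With 150 nM active kinase complex and APC present, that means about seven substrate molecules per complex, a modest demand over an hour. Any failure of phosphorylation or ubiquitin charging would also empty the wild-type lanes, so I couldn't mistake it for an effect of the substitution. ATP should last, since even a hundred molecules spent per β-catenin would use only 0.1 mM of the 5 mM.

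The wild-type reaction might plateau before 15 minutes. That would spoil a comparison of rates, but it lets a weak variant catch up, which makes the test of abolition stricter. Substrate is also in tenfold excess over ligase, so a single round of modification couldn't pass for full activity.

Could a dead pocket look active instead? Ubiquitylation of APC, AXIN1 or the ligase won't register, because I am following β-catenin fluorescence. Phosphorylation shifts are too small to resemble long chains, and anything UBCH5 does alone will appear in the no-ligase control. The scaffold might hold ligase and substrate close enough for some transfer despite a damaged pocket. However, that would be real poly-ubiquitylation in this system, and "not abolished" would then be the correct answer.

Finally, taking the fraction within each lane cancels loading differences, and three independent experiments should resolve a nearly all-or-none effect. I would run the comparison under the conditions as they stand.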